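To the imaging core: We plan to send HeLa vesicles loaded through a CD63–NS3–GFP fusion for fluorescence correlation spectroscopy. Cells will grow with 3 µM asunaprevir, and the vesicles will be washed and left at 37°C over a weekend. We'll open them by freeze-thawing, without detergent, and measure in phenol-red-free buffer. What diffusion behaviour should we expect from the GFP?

Background from phenol red would be the common concern, and your buffer avoids it. Our prediction depends more on the weekend incubation, which asks a purified sample to finish something that you prevented in the cells. Such a reaction can remain stalled after washout, leaving the starting material unchanged.

For Cre on this anchor in 293 vesicles, inhibited production gives almost entirely tethered cargo, and 72 hours of warming frees no more. The reason is unknown, so we can't be certain about HeLa and GFP. We suspect that you'll see mainly slow membrane fragments and little fast, free GFP, which you might mistake for failure to open the vesicles.

Please prepare a batch with no asunaprevir, as uninhibited cleavage appears slow enough in the Cre system to allow both packaging and release. Collect at 48 hours and isolate at 4°C. Blot it for GFP beside your inhibited vesicles, sampling both after 0, 24 and 72 hours at 37°C. That should reveal whether warming achieves anything. Send us whichever preparation has more free GFP per particle.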